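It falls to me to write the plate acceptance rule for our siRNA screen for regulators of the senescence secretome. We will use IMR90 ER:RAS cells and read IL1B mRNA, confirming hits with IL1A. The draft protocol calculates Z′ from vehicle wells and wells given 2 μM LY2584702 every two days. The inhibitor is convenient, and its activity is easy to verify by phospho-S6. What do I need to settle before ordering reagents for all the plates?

The main thing is whether my positive control moves the actual readout. Z′ is 1 − 3 × (sum of the control standard deviations) / (absolute difference between their means), so a small difference can fail a perfectly good plate. That is the risk with LY2584702. On this schedule it suppresses phospho-S6 in our cells, but IL1A and IL1B decline only marginally. Both S6K knockdown and mTOR inhibition give a bigger decline.

Before ordering, I'll run a test plate with vehicle, LY2584702, scrambled siRNA, combined S6K1/2 siRNA and 25 nM Torin1, timed alike. I'll measure both transcripts and phospho-S6 at the same harvest. If the drug leaves phospho-S6 standing, I'll revisit dosing, and if knockdown or Torin1 leaves cytokines high, I'll troubleshoot those wells first. Then I'll calculate Z′ from IL1B for each candidate against its own negative control.

Torin1 can show that suppression is detectable, although it isn't selective for S6K. Provided the test plate gives an adequate window, I'll base acceptance on combined knockdown versus scrambled siRNA.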